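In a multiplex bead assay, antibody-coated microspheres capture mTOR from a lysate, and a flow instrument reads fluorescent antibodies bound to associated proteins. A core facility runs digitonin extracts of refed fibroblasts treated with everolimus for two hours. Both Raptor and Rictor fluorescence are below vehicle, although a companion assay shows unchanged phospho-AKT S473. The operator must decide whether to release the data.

This pattern is no reason to reject the run. On microspheres, as on blots, acute everolimus can lower both partners while sparing AKT phosphorylation, because surviving extraction and sustaining signaling are different properties.

Judge capture by the mTOR signal. For each partner, calculate background-subtracted fluorescence per captured mTOR, and divide drug by vehicle across four or more matched replicates. Confirm with a denaturing blot of the precipitate, since a masked epitope also dims native detection. Report confirmed decreases as reduced recoverable association, which does not establish disassembly inside cells.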